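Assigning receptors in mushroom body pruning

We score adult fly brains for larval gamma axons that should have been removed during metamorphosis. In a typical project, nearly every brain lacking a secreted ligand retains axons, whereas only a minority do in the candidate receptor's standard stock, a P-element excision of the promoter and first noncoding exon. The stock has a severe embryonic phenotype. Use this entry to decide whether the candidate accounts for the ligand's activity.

Most people would start by crossing in a second receptor mutation. Hold that cross, because an intact coding sequence may supply enough protein for pruning, whatever happens in embryos. The classic draper Δ5 allele, long treated as null, leaves protein in this way.

1. Blot early pupal brains beside wild type and any confirmed null, which identifies nonspecific bands. Check which isoforms the antibody recognizes. RNA measurements are no substitute, since they need not track protein.
2. If doubt remains, obtain or make a coding deletion and verify protein loss. This matters most, because a little receptor can conceal most of the gene's contribution.
3. Score the deletion, excision, ligand null and wild type together. Record penetrance and severity, since either may differ.
4. Repeat with an independent axon marker and test the deletion over a deficiency, to exclude labeling and background effects.
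5. If the deletion matches the ligand null, the gap needs no second receptor, although binding is unproven and a co-receptor remains possible. If it stays milder, build double mutants with the deletion.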